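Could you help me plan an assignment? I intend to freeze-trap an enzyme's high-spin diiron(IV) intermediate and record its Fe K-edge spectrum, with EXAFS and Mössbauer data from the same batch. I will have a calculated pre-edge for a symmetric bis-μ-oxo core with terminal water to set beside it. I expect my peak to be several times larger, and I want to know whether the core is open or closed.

Your only closed reference is symmetric. An asymmetric closed core with terminal hydroxide can be as intense as an open one, without any terminal oxo. The gain is roughly fourfold in one computed methane monooxygenase model, so calculate its size for your enzyme.

Build symmetric closed, asymmetric closed and open candidates in the protein, including that hydroxide form. Calculate their pre-edges with one calibration, allowing at least 10% area error. Favor whichever best fits the pre-edge, Fe–Fe distance and Mössbauer spectrum together. Until you have more than a large area, leave the topology unassigned.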